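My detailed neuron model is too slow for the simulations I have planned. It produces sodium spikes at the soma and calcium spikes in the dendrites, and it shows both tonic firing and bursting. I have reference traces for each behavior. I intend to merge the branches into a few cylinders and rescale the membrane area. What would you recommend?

Add one long, thin compartment with your dendritic channels between the soma and those cylinders. Merging shortens the path between the spike generators, and rescaling area or adding load cannot restore it. That can cost a Purkinje model its tonic firing, or a neocortical pyramidal model its bursts.

Vary the new compartment's length using your own axial resistivity, updating the area correction as you go. Should bursting fail, explore both directions, since the dendrite may be too short or too long. This fix is not widely validated, so require agreement with every reference behavior.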